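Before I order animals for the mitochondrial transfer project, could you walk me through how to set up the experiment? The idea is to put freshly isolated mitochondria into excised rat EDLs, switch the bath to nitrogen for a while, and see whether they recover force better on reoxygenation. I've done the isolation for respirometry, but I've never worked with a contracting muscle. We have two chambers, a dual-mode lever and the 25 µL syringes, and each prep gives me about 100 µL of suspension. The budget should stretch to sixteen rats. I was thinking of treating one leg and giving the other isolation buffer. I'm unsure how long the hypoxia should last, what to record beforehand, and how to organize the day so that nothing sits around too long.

Your paired design is right. Use four rats for piloting and twelve for the comparison, with sides randomized and blinded. Order young rats, around 70 to 100 g, because adult EDLs develop hypoxic cores.

Mount by the tendons in Krebs at 25°C with 95% O2/5% CO2. Equilibrate for 20 minutes, set optimal length and supramaximal current, then record twitches, passive tension and three tetani (150 Hz, 300 ms) two minutes apart.

Slowly inject about 5 µL total through a 32G needle, keeping passes identical between legs, then repeat the tetani, since twitches can miss injection damage. Lengthwise passes alone can cost roughly 30% of tetanic force, perhaps because they cross many oblique fibers. Your loss may differ, so pilot uninjected, needle-only and buffer-injected muscles. If the needle explains it, use fewer or shorter passes. Isolation buffers rich in potassium or EGTA can also affect force, so if buffer costs clearly more than the needle alone, reduce the volume or resuspend in buffered sucrose.

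Start with 45 minutes of 95% N2/5% CO2, since pure nitrogen raises pH, then reoxygenate for an hour, testing every five minutes throughout. Adjust the duration until controls recover about half their postinjection force. Report recovery against that baseline, alongside absolute specific force.

Isolate first, keep mitochondria on ice, and aim to inject within an hour, checking respiration on the leftovers. Budget for donor tissue, or take it from the same anesthetized rat. One lever measures only one muscle, so borrow an isometric transducer for the second chamber. Otherwise, run the legs sequentially, leaving the second perfused under anesthesia and alternating treatment order, with isolation timed to the treated leg.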